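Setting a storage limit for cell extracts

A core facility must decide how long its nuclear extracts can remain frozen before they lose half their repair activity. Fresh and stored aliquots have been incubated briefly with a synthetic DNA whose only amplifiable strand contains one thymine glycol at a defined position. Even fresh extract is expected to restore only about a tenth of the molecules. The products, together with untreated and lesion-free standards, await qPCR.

The telling detail is the low expected repair. With flanking primers, copying through thymine glycol creates a background of similar size, making deteriorated extracts look serviceable. The primer should instead overlap the lesion with an A and terminate one nucleotide farther on. Non-proofreading Taq then discriminates by approximately five to six cycles, while proofreading enzymes manage about one. This placement has limited support across sequences, so adjacent endpoints should be checked against the standards. Before setting the limit, correct each apparent repaired fraction f to (f − b)/(1 − b), where b is the untreated standard's apparent fraction.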